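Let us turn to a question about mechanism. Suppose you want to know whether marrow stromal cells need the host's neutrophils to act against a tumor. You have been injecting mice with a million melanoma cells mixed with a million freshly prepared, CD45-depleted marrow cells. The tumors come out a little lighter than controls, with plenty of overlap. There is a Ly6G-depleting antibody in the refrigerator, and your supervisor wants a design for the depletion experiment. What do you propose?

You first need an effect big enough to lose. Deplete now, and you will be comparing almost nothing with nothing. Your instinct may be to strengthen the effect with extra stroma, but these cells can do less in larger numbers. Equal numbers may barely suppress, twice as many may do nothing, and a tenth as many may work clearly.

So keep your million melanoma cells and drop to a hundred thousand stromal cells. Run that beside zero, one million, and two million, with about a dozen mice each, and weigh the tumors after two weeks. Not every laboratory sees the same behavior, so reproduce your best dose before building on it.

Now bring out the antibody. At that dose you need four groups: tumors with and without stroma, each given either anti-Ly6G or an isotype control. Why four? Depletion can shrink tumors by itself, so each stromal group needs its own baseline. Measure Ly6G-positive cells in the tumors too. If stroma suppresses growth under isotype treatment and that benefit is lost under depletion, you have evidence that it needs those cells.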